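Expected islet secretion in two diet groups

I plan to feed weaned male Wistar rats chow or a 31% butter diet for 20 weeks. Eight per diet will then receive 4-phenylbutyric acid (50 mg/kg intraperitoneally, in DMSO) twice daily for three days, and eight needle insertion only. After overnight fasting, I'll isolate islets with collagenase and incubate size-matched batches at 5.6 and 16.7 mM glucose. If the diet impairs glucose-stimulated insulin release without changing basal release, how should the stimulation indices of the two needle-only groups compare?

Let's write the index as secretion at 16.7 mM glucose divided by secretion at 5.6 mM. Now we imagine getting a misleading comparison despite healthy-looking islets, and work backwards to what could have caused it.

We might first suspect DMSO, which can affect cellular stress and secretion and is not reproduced by needle insertion. But neither group in this comparison receives any. The missing vehicle group matters if we later attribute a rescue to 4-phenylbutyric acid, but it cannot affect the two needle-only groups, which also share the same handling stress.

Next we look at isolation and picking. A fatty diet can enlarge islets and change how the pancreas digests, so choosing intact, size-matched islets could favour the healthier ones from butter-fed rats. To erase the difference, the defect would have to sit almost entirely in the islets we discard. After 20 weeks of systemic exposure that is unlikely, although the gap could narrow. Taking a ratio also largely cancels differences in tissue amount.

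Finally, we consider the overnight fast, which can blunt glucose responsiveness and relieve some acute effects of dietary fat. It would have to pull the chow islets down to the impaired level or undo months of dysfunction in one night. Both groups fast equally, so a modest change in both indices is more plausible.

We should therefore expect a lower stimulation index in the butter-fed needle-only group than in the chow-fed one. With the denominator unchanged, the index falls in proportion to stimulated release. Purely as an illustration, a 40% fall in release at 16.7 mM would turn an index of 4 into 2.4.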